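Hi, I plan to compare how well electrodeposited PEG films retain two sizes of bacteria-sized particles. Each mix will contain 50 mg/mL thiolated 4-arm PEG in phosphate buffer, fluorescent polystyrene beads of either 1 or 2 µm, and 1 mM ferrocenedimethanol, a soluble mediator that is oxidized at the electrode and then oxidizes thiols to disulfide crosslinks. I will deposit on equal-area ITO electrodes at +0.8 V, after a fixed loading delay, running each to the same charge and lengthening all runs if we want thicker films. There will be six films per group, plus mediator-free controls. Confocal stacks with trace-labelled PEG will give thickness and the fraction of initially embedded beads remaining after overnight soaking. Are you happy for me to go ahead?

The intended conclusion is that any retention difference comes from bead size, so I want to see whether something else could produce one. Settling comes to mind, because 2 µm beads sink four times faster than 1 µm beads. Polystyrene is only about 5 percent denser than water, however, so the larger ones fall roughly 0.1 µm per second, and more slowly in PEG solution. That could shift loading somewhat, but the delay is fixed, retention is relative to the beads initially embedded, and the stacks will show their starting depths.

Could equal charge give unequal films? Insulating beads might obstruct a little of the electrode, but at loadings sparse enough to count I expect little effect. Both groups share the same chemistry and area, and thickness is measured directly, so a mismatch would be visible.

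I also wonder whether longer runs really make thicker films. A coating that needed direct electrode contact could shut off its own growth. Here the oxidant is a small, soluble mediator, and a gel formed from 5 percent PEG is mostly water. The mediator should keep shuttling through it to reach fresh thiols. Growth may slow with distance, but lengthening the runs should work.

Beads simply stuck to ITO, or caught in PEG crosslinked by air, could imitate retention by an electrodeposited film. The mediator-free controls would reveal that background, and confocal depth separates surface-bound beads from embedded ones. Overnight swelling could imitate loss by spreading beads apart, but the labelled PEG shows the whole film, so swelling or detachment can be told apart from escape.

Finally, I know such gels typically have meshes of nanometres to tens of nanometres, far below either bead diameter. Both sizes may well be retained almost completely. That would be a useful answer about holding bacteria-sized particles, and six films per group is reasonable for spotting a large departure from it.

None of these possibilities leaves a gap that the design misses, and I'm fairly confident it will give an interpretable comparison. I'm happy for it to go ahead as written.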